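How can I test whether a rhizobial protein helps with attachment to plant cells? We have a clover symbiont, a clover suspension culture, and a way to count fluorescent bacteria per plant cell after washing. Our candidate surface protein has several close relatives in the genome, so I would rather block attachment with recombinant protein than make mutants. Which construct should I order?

Most people would order the entire protein and expect fewer attached bacteria. Yet it may rebind the rhizobia and glue them to the plant cells, turning inhibition into a large increase. How often this happens in rhizobia is unclear, so test the tagged protein against each partner, including antibody-only controls. If it sticks to both, shorten it until it recognizes clover cells but leaves bacteria unstained. Use that as your blocker, beside the entire protein and an unrelated control. A drop with the short version supports a role in attachment, even when the long version raises counts.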